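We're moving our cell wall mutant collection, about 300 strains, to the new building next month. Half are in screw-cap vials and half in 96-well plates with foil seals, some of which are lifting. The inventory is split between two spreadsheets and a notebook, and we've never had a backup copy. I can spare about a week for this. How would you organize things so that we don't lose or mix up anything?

I'd make a backup first and move the two copies separately.

1. On day one, photograph the boxes and notebook, and merge the records into one shared sheet, giving each strain a unique ID, genotype and position. Check it against the freezer, working on dry ice, and flag conflicts.

2. On day two, scrape the frozen stocks onto YPD without thawing, using selection for plasmids and 1 M sorbitol for fragile strains. Grow at 25°C. Peel foils while frozen, streak wells under lifted seals to single colonies, and reseal with foil rated for -80°C.

3. While they grow, print cryogenic labels and arrange backup freezer space.

4. Around day five, freeze two screw-cap vials per strain in medium with 15% glycerol, keeping sorbitol where needed. Use a generous sweep of cells to avoid picking a suppressor, and have someone check IDs. If time is short, use duplicate 96-well plates with a different empty well identifying each.

5. Check doubtful strains by deletion-specific PCR, since they may share a marker, and test that a sample of the new stocks revives.

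Move one set on dry ice once the new freezer has held -80°C for two days, then the originals on another day. Keep the second set in a different building permanently.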